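You see a protein overlapping a caveola, a tiny pit in the cell membrane, and you conclude that it belongs there. You may be wrong. Caveolae often adjoin other pits, coated with clathrin, and even super-resolution microscopy can blur one's rim into the other. You need to label clathrin separately, because unresolved neighbors lend each other their signal.

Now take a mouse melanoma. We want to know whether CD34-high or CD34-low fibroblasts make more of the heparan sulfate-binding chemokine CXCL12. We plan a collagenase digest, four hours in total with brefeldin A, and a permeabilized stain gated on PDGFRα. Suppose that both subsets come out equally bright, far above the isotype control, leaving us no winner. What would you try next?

Our unresolved neighbors are the outside and inside of one cell. Chemokine captured on the membrane, like protein on that clathrin rim, gives real signal at the wrong address. It can lift a weak producer into an apparent tie. In this model, as it happens, most of the CD34-low signal is on the surface, although what holds it there is unsettled.

A permeabilized stain reports both locations. Brefeldin A doesn't dislodge bound protein, and the isotype is silent because the antibody is binding its proper target. Our cytometer gives no picture, so we must separate the locations by controlling antibody access.

Divide the next digest. Stain one tube while the cells are cold and intact, then fix and permeabilize. Stain its partner after permeabilization, matching concentration and settings. Correct each for background, and take surface from total for a rough internal value. Then sort both subsets, measure Cxcl12 transcript, and pick a winner only if the two measures agree.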